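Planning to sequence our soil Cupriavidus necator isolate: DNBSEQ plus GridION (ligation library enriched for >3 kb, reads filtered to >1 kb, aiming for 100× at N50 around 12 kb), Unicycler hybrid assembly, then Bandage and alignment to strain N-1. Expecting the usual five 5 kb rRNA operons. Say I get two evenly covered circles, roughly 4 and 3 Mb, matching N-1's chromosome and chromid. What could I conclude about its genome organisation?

The first question is whether repeats could give you the wrong number of circles. Near-identical rRNA operons on different replicons can tangle an assembly, making two molecules look like one or leaving the joins ambiguous. Resolving them takes reads that cross the whole operon and reach unique sequence on both sides. With 5 kb operons, a 12 kb N50 and 100× coverage, you should have, roughly, a few dozen such reads per copy, which is ample. Even coverage also argues against a large collapsed duplication, and the match to N-1 gives independent support for how the sequence is divided.

The other question is whether anything could be missing. Size selection and ligation libraries under-represent small circular plasmids, which would matter in a nanopore-only assembly. However, your DNBSEQ library is made from fragmented DNA, and Unicycler builds its initial graph from those short reads, so a small plasmid should still appear as a separate component in Bandage. A megaplasmid would be well represented in both datasets. Provided the two circles account for essentially all the reads, there is little room for another replicon. N-1 itself carries two large plasmids, but plasmid content varies widely among Cupriavidus strains, so their absence would be unremarkable.

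You could therefore conclude that your isolate has a complete, bipartite genome of about 7 Mb, consisting of a circular chromosome of about 4 Mb and a separate circular chromid of about 3 Mb. The chromid assignment rests on its correspondence to N-1's second replicon, and annotation should show the usual plasmid-type replication and partition genes, with dnaA and most housekeeping genes on the larger circle. This is the typical C. necator organisation, with no plasmids detected in the culture you sequenced.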